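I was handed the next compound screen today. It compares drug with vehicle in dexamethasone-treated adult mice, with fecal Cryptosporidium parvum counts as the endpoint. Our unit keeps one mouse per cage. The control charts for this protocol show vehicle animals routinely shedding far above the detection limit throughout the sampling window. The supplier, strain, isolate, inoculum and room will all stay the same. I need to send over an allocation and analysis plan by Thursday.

The usual design treats each separately caged mouse as an independent replicate, and its weakness is that isolation can weaken this infection. Where that happens, only a little over half the controls may shed, with much lower counts, and a drug has little to reduce. I would then house in fours and separate the mice only briefly for sampling.

Does that apply here? Our charts already describe mice living alone under the very conditions I will use, and they shed reliably. The weak control arm that would justify regrouping is absent, so I will keep single housing.

I will take the variance from those controls and calculate the ordinary two-sample size for the smallest reduction we care about. With one mouse per cage, the clustering multiplier 1 + (m − 1)ρ equals 1.

I will randomize individual mice from one shipment, sample each repeatedly, and compare log(mean count + 1) between arms, retaining any nonshedders. As always, I will confirm control shedding, verify some counts by quantitative PCR, and state the housing in the report.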